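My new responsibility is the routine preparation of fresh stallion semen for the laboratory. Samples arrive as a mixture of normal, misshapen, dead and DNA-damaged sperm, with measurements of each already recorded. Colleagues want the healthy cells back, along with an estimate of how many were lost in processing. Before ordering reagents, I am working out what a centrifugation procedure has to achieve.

My first thought is to catch sperm between 20% and 40% iodixanol. That would give a generous band, but hardly any sperm pass through 40%, including the dead and fragmented ones. I would have concentrated the cells with little effect on DNA quality.

What I need is a cut near 1.163 g/ml, which is 30%. Healthy sperm are mostly lighter than this, and damaged ones are heavier. Many misshapen cells are lighter even than 20%.

So I will dilute gel-free semen with one volume of warm extender and mix the result half and half with 60% iodixanol. Two millilitres go between 2 ml of 40% below and 2 ml of 20% above. I will spin for 20 minutes at 1,000 × g, clear the surface, and draw off the band where 20% meets 30%.

Recovery is that band's volume times its concentration, divided by sperm loaded. I should warn colleagues to expect losses approaching half, and more from badly fragmented samples. Since validation is limited, I will first repeat our quality measurements on every band and confirm that the damage settles lowest.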